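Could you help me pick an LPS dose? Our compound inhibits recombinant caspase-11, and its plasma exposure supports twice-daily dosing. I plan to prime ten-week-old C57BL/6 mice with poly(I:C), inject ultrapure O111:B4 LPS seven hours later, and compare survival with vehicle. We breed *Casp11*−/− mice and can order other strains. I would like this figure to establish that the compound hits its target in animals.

Most people would start near 10 mg/kg, which kills wild types and spares most *Casp11*−/− mice. However, death there can require TLR4 even after priming, so TLR4 blockade could produce your figure too.

Order *Tlr4*−/− mice and titrate all three primed strains around 25 mg/kg in PBS, since that threshold rests on one colony. Take the lowest dose at which *Tlr4*−/− animals reliably reach humane endpoints. Provided *Casp11*−/− mice retain an advantage, keep it, even if three quarters succumb. Then test compound against vehicle in wild-type and *Tlr4*−/− mice, watching beyond 48 hours.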